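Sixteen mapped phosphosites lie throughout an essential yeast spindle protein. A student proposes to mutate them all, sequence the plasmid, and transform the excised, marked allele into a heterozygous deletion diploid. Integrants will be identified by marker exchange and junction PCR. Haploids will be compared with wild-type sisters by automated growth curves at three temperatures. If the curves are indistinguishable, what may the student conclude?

Model answer. Overlooking a modest defect by eye is no great concern, because growth is measured quantitatively. However, the sequence is verified before it passes through a cell containing its unmutated counterpart, and never afterwards. During such a passage, scattered changes can be lost piecemeal, probably by recombination or repair. The functional homologue here could return a few phosphosites to the allele, pushing the curves towards wild type and wrongly suggesting that none of the sixteen is needed.

So far, the student may conclude only that these haploids, of uncertain genotype, grow normally. A multisite allele can replace the deletion and still shed mutations. The entire gene must be sequenced from the final haploids, using several independent transformants. Normal growth then shows that phosphorylation at the confirmed sites is unnecessary under these conditions. Reverted sites remain untested, and reversion doesn't prove them important. If they keep reverting, the student should test the complete allele on a centromeric plasmid in deletion haploids, verified again, against wild type on the same vector.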